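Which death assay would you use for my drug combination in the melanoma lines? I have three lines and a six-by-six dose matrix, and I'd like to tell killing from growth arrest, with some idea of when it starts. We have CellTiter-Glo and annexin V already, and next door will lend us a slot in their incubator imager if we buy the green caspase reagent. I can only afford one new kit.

Buy the green caspase-3/7 reagent and take the imager slot. You'll get growth and death over time in the same wells, whereas CellTiter-Glo alone can't reliably separate them, and annexin cytometry is laborious across 108 conditions.

- Use one 96-well plate per line per run, with three independent runs. The matrix fits in the inner 60 wells, leaving room for extra vehicle wells, wells without reagent, and a positive control such as 1 µM staurosporine.
- Seed about 2,000 to 4,000 cells per well the day before, aiming for controls to stay subconfluent throughout.
- Add the reagent with the drugs at the supplier's recommended concentration, typically 2 to 5 µM, and match DMSO across wells. Nine plates at 100 µl per well need about 60 ml of medium, so check the pack size.
- Image phase and green at 10× every two to three hours for 72 hours. Let plates warm for 30 minutes before the first scan so condensation clears.

Arrest appears as a flattening growth curve with few green cells, while killing gives a rising green count relative to confluence. Define onset as the first sustained rise above vehicle. Check the images too, because arrested melanoma cells often enlarge and inflate confluence, and dead cells can drift away or fade.

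At the end, run CellTiter-Glo on the same plates. With a spare plate read at dosing, you can calculate growth rate (GR) values, where zero suggests stasis and negative values suggest net loss. Score synergy with Bliss or Loewe, then confirm a few key dose pairs with your annexin V, including the floating cells.

The main blind spot is caspase-independent death, such as ferroptosis. If you expect that from your drugs, spend the money on a membrane-impermeant dye such as SYTOX Green instead. Otherwise, if you have propidium iodide and the imager has a red channel, adding about 1 µg/ml covers that gap cheaply.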